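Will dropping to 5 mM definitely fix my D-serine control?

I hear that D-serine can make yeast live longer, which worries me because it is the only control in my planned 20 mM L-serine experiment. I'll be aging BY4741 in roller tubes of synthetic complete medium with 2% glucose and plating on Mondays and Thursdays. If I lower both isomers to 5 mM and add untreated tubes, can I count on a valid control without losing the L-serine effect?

Treating equimolar D-serine as the zero point, as people usually would, makes L-serine look less effective at 20 mM because the control tubes live longer too. D-serine gives about the same extension anywhere from 10 to 30 mM, so merely halving your dose wouldn't help.

Going to 5 mM does fix it. In BY4741 in your medium, 5 mM D-serine leaves lifespan alone and 5 mM L-serine extends it. Why the higher doses of D-serine work is unknown, but you don't need the mechanism to use the lower one, and you don't need a pilot.

Inoculate three tubes with no supplement, three with 5 mM L-serine and three with 5 mM D-serine, with the serine present from the start. Age them together in their spent medium and plate as planned. If you also want a dose response, add triplicates of each isomer at 10, 20 and 30 mM, and regard those D-serine tubes as treatments in their own right.

Then calculate mean lifespans with confidence intervals and take three differences. Subtract untreated from L-serine for the total benefit. Subtract untreated from D-serine for the control's own effect. Subtract D-serine from L-serine for the advantage due to stereochemistry. At 5 mM, expect the first and third to agree within error. At higher doses L-serine will still beat D-serine, but that margin will be only part of its benefit.

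Don't try to justify a higher-dose control with a pH reading or a growth test. D-serine can't stand in for L-serine nutritionally, and at 10 mM it leaves the pH unchanged, yet it extends lifespan at that dose.

Go ahead with the nine-tube design at 5 mM, with the untreated tubes as your baseline.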